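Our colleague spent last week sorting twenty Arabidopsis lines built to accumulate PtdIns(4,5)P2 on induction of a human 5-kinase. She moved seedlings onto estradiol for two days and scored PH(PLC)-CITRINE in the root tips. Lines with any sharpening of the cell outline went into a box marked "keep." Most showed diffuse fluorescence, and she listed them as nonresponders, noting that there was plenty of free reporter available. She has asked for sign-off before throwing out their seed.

The seed should stay, because this screen cannot identify nonresponders. Root cells can convert much of their PtdInsP to PtdInsP2 without visibly recruiting this reporter. Competition from native proteins and rapid turnover are possible explanations, neither established. Plenty of free reporter is therefore no evidence that the lipid is missing.

She should reopen both groups and classify all twenty biochemically. Each line and the parent need induced and mock samples, at least in triplicate, with three seedlings about six days old per sample. After about 20 hours in 10 µCi of ³²P-orthophosphate, lipids are extracted, resolved by thin-layer chromatography, and phosphorimaged.

Her new table should give PtdInsP2 and PtdInsP as shares of labeled phospholipid, their ratio, and the induced/mock change in each. A line earns its place when PtdInsP2 and the ratio climb consistently beyond the parent's response from a normal baseline. She can begin with a twofold cutoff, which is unvalidated and should reflect replicate variation.

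For corroborating pictures, she should watch for the PtdIns4P reporter PH(FAPP1) to leave the plasma membrane.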